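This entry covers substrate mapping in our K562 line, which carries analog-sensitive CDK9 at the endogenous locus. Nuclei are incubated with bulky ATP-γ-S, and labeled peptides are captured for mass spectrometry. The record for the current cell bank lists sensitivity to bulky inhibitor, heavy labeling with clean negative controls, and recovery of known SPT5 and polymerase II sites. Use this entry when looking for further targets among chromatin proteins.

Some inhibitor-sensitive knock-ins label so poorly that they need additional analog-sensitive kinase, checked for partner binding, before mapping is worthwhile. This bank labels heavily and yields the expected substrates, so use it unmodified.

1. Prepare at least two batches of nuclei, each with about 1 mg of protein, so that reproducibility can be judged.
2. Run wild-type nuclei with analog and knock-in nuclei with plain ATP. These expose labeling by other enzymes and nonspecific capture.
3. Label under the recorded conditions without adding a kinase construct. Surplus enzyme is unnecessary here and risks nonphysiological hits.
4. Alkylate a portion with p-nitrobenzyl mesylate and probe for thiophosphate ester, to catch a failed reaction before paying for instrument time.
5. Report sites common to every batch and absent from both controls. Confirm that SPT5 and polymerase II reappear, as this shows that capture worked.
6. Follow up with cellular inhibition and purified kinase, because labeling in nuclei alone does not establish a physiological target. Coverage is incomplete, so draw no conclusions from absences.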